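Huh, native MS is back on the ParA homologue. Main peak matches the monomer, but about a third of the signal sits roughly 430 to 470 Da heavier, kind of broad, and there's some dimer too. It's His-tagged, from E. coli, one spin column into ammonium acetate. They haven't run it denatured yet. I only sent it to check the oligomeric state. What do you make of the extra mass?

My best bet is ADP that came along from E. coli. ADP adds 427 Da and Mg-ADP about 450, and a sodium or two would explain the spread after only one spin column. ParA proteins often copurify with nucleotide, and ATP would sit higher, at 507 Da or more.

Ask for the denatured run on the same sample. Bound ADP will fall off, leaving just the monomer mass. If the extra mass stays, it's covalent, and I'd suspect His-tag gluconoylation and phosphogluconoylation, though those usually give distinct peaks at +178 and +258. Another buffer exchange or two should sharpen the native peak, and ADP released by collisional activation would show at m/z 428 in positive mode. Meanwhile, check your 260/280, since nucleotide will push it above the usual 0.6 or so.

For your original question, it looks mostly monomeric, as expected for many ParAs without ATP. Some dimer can form during electrospray, so see whether it survives a dilution series, or use SEC-MALS. I'd also compare samples with and without about 50 to 100 µM Mg-ATP, which usually promotes dimerisation.

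The ADP mainly matters if you plan nucleotide binding measurements. In that case, try dialysis against 1 to 5 mM EDTA followed by gel filtration, starting with a small portion because the empty protein may be less stable.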